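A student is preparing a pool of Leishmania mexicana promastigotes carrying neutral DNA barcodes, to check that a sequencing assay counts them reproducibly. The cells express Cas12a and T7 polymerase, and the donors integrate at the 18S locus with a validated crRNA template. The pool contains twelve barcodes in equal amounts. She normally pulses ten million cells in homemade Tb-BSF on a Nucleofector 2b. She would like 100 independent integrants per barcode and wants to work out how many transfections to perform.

Each founder comes from one input cell that survives and integrates a donor, so founders equal cells × efficiency. The founders required equal variants × coverage, and dividing requirement by yield gives the cuvette number. When millions are required, Tb-BSF falls short, and dense cuvettes with Lonza's roughly 20-fold more efficient Basic Parasite kit become worthwhile. Here, twelve barcodes require only 12 × 100 = 1,200 founders. With Cas12a cutting, her usual transfection should give about 10⁷ ÷ 2,000 = 5,000. She should go ahead with one routine Tb-BSF transfection.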